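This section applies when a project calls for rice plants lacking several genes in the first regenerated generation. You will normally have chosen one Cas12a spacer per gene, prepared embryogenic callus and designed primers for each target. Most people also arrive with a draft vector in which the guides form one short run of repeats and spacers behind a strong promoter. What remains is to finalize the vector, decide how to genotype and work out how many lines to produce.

The detail that matters in such a draft is that only direct repeats separate the spacers. Cas12a can process that arrangement, yet in stable rice it may leave only a minority of lines fully biallelic, even with a dedicated promoter and ribozymes at both ends.

1. Give the nuclease and guides separate strong Pol II promoters, such as maize ubiquitin. Sharing a transcript reduces complete knockouts, and one U6 promoter serves long guide transcripts poorly.
2. Build every guide as a hammerhead-crRNA-HDV unit, then link the units by Golden Gate assembly. Steps 1 and 2 together matter most, because the combination can approach complete biallelic editing at about four sites, while either alone falls short.
3. Only if size forces it, encode the nuclease and an array ending in an extra direct repeat on one transcript. This saves space, but expect half or more of four-target lines to have an untouched site.
4. Test unfamiliar designs whole, using identical spacers and at least 30 independent lines each. The cause of the differences is unknown, so parts do not predict performance, and a handful of lines can flatter a weak design.
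5. Record each site as wild type, monoallelic, biallelic or chimeric, and confirm restriction assays by amplicon sequencing. Rank designs by the observed fraction f biallelic at all sites, because counting any edit overstates success.
6. Produce at least ln(0.05)/ln(1-f) lines, which gives a 95% chance of one fully biallelic plant. For f = 0.3, that is nine.
7. Allow for lower rates with more targets, since with a dozen or more you may recover no complete knockout. Replace a lagging guide before moving it, as distance from the promoter is the less likely cause.
8. Repeat step 4 under your own conditions, especially in other species or below 32 °C. This ranking rests on few guide sets, and experience in other labs is mixed.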